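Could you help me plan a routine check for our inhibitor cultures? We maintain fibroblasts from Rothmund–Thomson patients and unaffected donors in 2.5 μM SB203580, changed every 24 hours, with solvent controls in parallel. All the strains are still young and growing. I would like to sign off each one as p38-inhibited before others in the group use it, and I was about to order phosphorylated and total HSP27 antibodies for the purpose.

The standard check looks for falling phospho-HSP27, yet Rothmund–Thomson cells may keep that signal under effective p38 inhibition while unaffected cells respond as expected. Order an antibody to total MK2, p38's own substrate. Run each strain's solvent and drug samples in adjacent lanes, with good separation at 45–50 kDa. Sign off when the solvent lane's doublet loses its top, activated band on treatment and keeps the bottom one. Lingering phospho-HSP27 then warrants no dose increase. Since evidence across patients is sparse, use HSP27 only where you have seen it follow MK2.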